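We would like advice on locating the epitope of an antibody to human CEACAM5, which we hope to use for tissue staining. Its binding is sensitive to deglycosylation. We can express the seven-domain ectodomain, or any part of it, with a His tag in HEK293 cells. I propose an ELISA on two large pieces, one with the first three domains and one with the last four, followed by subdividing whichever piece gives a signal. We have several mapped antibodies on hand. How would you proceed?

Make the single domains now, and test them beside both large pieces and the whole ectodomain. Subdividing a positive piece is sound, but a negative piece does not clear the domains within it. With SARS-CoV-2 spike, an antibody can bind the trimer and the N-terminal domain yet miss the S1 subunit containing that domain. This rests on a single commercial fragment pair and may not carry over to CEACAM5, which your full panel will let you check. The larger fragment might hide the epitope or carry different glycans, or the preparation or its arrangement on the plate might be responsible.

1. Titrate the antibody against every construct at matched molarity, using both direct coating and His-tag capture. If capture restores binding to a large piece, continue in that format.
2. Include controls known to bind each domain and its parent piece. They establish that the protein is present, without proving that your epitope is exposed.
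3. Keep any positive domain as a lead, even when its parent piece stays negative.
4. Remove that domain's glycan sites one at a time. Count a site as a candidate if binding drops relative to the unmutated domain while a conformation-sensitive control still binds. Be ready for increases as well as losses.
5. Repeat the knockouts in the whole ectodomain. An antibody can bind a fragment strongly and yet be unaffected when that region's glycans are removed from the intact protein. Such a result would challenge the assignment without revealing the true site, and other glycans could be masking a contribution.
6. Compete your antibody against the mapped ones on the whole ectodomain, because a knockout can weaken binding indirectly.

Assign the epitope to a domain when steps 5 and 6 agree. Otherwise, report that the antibody binds the isolated domain and leave its epitope unassigned.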